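How much of a result was in the strain before the experiment began?

One group B Streptococcus strain is popular because it accepts DNA easily. It lacks its lineage's usual DNA-destroying system, which also raises expression of the gene nanR through methylation. As a reference, it therefore sets "normal" too low.

A much-edited yeast used to rank enzymes by growth can have a speed limit of its own, possibly from chromosome rearrangements. Unequal enzymes then look equal. Both strains were adopted for convenience and brought along traits that nobody ordered.

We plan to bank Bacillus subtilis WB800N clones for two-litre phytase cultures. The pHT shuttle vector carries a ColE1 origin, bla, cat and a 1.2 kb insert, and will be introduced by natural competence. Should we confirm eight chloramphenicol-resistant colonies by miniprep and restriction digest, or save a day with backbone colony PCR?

Once more, a convenient strain is being trusted on an unchecked point, where its history can pass for data.

| Stock | Assumption | Resulting error |
|---|---|---|
| Streptococcus | It is typical. | Normal expression is understated. |
| Yeast | Only the enzyme limits growth. | Differences vanish. |
| WB800N | It holds no vector DNA. | Success is overcounted. |

Unlike the others, WB800N misleads through a surplus. Its chromosome contains a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA and neo-disrupted cat. Backbone PCR should pass even untransformed cells, while recombination can create resistant clones without free plasmid.

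Take the miniprep route, carrying untransformed WB800N throughout. Restreak, incubate cells with 1 mg/mL lysozyme at 37 °C for 30 minutes, and extract. Compare uncut and digested samples with the original vector, and bank only clones with free plasmid and a complete fragment pattern that the host lacks.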